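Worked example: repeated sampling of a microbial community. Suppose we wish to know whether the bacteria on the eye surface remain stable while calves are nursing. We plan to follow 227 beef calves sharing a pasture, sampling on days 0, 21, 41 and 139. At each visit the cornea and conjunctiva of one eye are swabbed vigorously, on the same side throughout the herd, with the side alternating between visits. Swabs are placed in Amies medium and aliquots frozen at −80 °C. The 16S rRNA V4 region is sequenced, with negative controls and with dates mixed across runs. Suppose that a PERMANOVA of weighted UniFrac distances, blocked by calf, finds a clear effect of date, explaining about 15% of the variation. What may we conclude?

Blocking by calf means that dates are compared within each animal, so lasting differences between calves cannot produce the effect. Mixing dates across runs keeps sequencing batch from standing in for time, and the negative controls let us recognise reagent contaminants, which matter in samples with so little biomass.

One feature does move with date: the side swabbed. Could we be seeing a difference between left and right eyes? A calf's two eyes may well differ by chance on a given day, but differences with no consistent direction add scatter and largely average out over 227 animals. To generate a date effect, left eyes would have to differ from right eyes in the same way across the herd. Both have the same anatomy and tear composition, and meet the same dust, flies, grass and dam. There is no credible reason for a bias large enough to explain 15% of the variation, so alternating sides does not change our reading.

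Weighted UniFrac reflects the relative abundances of lineages, so the result concerns the makeup of the community. Date accounts for a substantial share of its variation, with the other 85% or so lying in differences among calves, individual fluctuations and measurement noise. Age and season advance together here, and either could contribute.

We may conclude that the bacterial community on the eye surface is not stable in these nursing calves: its composition changes over the 139 days.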